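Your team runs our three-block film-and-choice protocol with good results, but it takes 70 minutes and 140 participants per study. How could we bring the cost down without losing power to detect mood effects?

I'd first test a shorter session with the critical trials straight after the first film. In repeated choices without feedback, later films can renew mood ratings while the effect on choices shrinks, so later blocks may dilute it. This may not hold for our task, so plot the group difference by block in our existing data. Then resample participants using only block one, then blocks one and two, and compare power per unit cost with the full protocol. Extra trials also give diminishing returns when most of the noise lies between people, so one or two blocks may do as well or better. If that brings us to 50 minutes, it saves almost 30% of hourly payments.

Next, I'd add a short baseline choice task before the first film, if we lack one, and use it as a covariate. A correlation of 0.5 with later choices cuts the required sample by about a quarter, from 140 to roughly 105, and 0.7 nearly halves it. The correlation between existing control blocks gives a rough estimate. Use different stimuli, since familiarity might weaken the effect. Keep the films intact and the choices immediately after them, and trim secondary questionnaires instead.

Testing each person in both moods can save more if choices are stable, but it needs counterbalancing, preferably separate days, and makes the hypothesis easier to guess. If staff time is the main expense, run several booths at once. Online testing is cheaper still, but risks a weaker induction.

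For the next study, I'd preregister the shorter version, with block one as the primary test if the effect fades. Include one interim analysis at about 60% of the sample, using corrected stopping boundaries, and power it for a somewhat smaller effect than we've seen.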